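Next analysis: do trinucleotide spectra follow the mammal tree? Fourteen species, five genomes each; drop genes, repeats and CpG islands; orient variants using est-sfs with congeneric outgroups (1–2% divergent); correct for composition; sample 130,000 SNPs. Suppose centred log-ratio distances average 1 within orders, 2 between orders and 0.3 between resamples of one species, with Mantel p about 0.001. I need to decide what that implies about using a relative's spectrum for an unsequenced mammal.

My first concern is whether relatives could look alike because they share orientation errors. A wrong ancestral call records a mutation backwards, so CpG C-to-T changes leak into the corresponding T-to-C classes. With outgroups 1–2% divergent, I would roughly expect errors of a percent or so at ordinary sites, and perhaps ten times that at CpGs, though est-sfs also uses allele frequencies to limit them.

How much would I need? Distances combine approximately in quadrature, so going from 1 to 2 requires an extra component of about 1.7. If four vulnerable classes each differed by 20% between orders, they would contribute only about 0.4. Explaining the whole gap would take more than twofold distortions in those classes, consistently aligned with order despite similarly close outgroups. I find that unlikely. Sampling noise is also too small, since removing 0.3 in quadrature leaves about 0.95 and 1.98.

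I would therefore read this as real phylogenetic signal and use the closest available relative, preferably from the same order. Across 96 classes, a distance of 1 means a typical discrepancy of roughly 10% per class, against 20% for another order and 3% for resampling. Borrowing within an order thus halves the error on average, while leaving real species differences. I would carry that roughly 10% uncertainty forward, rescale to the target's sequence composition where it can be estimated, and apply the result to relative polymorphism spectra in comparable noncoding sequence, since it gives no absolute mutation rate.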